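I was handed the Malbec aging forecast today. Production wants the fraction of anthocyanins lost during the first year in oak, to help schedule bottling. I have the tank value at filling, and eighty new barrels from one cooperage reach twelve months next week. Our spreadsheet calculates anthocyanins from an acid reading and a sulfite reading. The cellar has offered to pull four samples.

My loss estimate can only be as good as the final mean. Four barrels would do for phenols or color intensity, with coefficients of variation (CVs) around 3%. But the spreadsheet subtracts scaled sulfite-resistant color from total color, and by now the remainder may be small. I should allow for a CV of 30–50%.

If it is 40%, my 95% half-width is 3.18 × 40/√4, or about 64% of the mean. I couldn't schedule anything from that. Solving n = (t × CV/15)², with n − 1 degrees of freedom, gives about 30 barrels for ±15%. Rereading four samples would leave the barrel differences untouched.

Before requesting thirty, or forecasting color instead, I'll compare the pH-differential assay with ours on the same individual barrels. It and liquid chromatography can give 3–10% in other wines, which would mean about five barrels. I can't count on that, since the evidence is slight and the gap unexplained.

If I switch, I'll also need a comparable starting value, which may mean waiting for the next fill. Either way, production gets an interval with the forecast.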